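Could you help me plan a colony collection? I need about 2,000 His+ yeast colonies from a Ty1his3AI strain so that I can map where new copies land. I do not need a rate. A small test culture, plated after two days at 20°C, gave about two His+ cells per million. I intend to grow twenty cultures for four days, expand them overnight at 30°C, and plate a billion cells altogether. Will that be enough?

You will probably fall well short, because your two-day frequency is unlikely to survive that schedule. Stationary cultures can yield severalfold fewer His+ colonies per cell, and expansion at 30°C erodes the fraction further with each doubling while adding almost no events.

Get your cells through volume instead. Inoculate twenty 25 mL cultures at 5,000 cells/mL from 30°C starters. Grow each at 20°C for about eleven doublings, to a measured 10⁷ cells/mL, checking that growth is still exponential. Wash and plate immediately across histidine-free plates, with dilutions on rich medium. Five billion cells leaves a margin if your test frequency holds. Keep the cultures separate, since colonies from one flask may be siblings.

If you must expand, plate your calculated billion cells, plus three and ten times that number. Those are only rough brackets, so measure the frequency before (f0) and after (f1) a trial expansion. Calculate doublings, g, from colony-forming units, because many stationary cells never restart. Retention per doubling is w = (f1/f0)^(1/g), and similar expansions should yield about f0 × w^g.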